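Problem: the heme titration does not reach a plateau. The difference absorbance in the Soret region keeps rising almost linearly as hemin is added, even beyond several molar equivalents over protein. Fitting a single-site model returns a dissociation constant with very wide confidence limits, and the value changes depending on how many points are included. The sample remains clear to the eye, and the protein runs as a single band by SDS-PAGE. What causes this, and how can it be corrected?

The likeliest cause is absorbance from unbound hemin that is not being subtracted. Free hemin absorbs strongly in the Soret region, so the signal keeps climbing after the site fills, and the fit mistakes that slope for weak binding. Add identical hemin aliquots to the sample and a buffer-only reference, or subtract a parallel buffer titration.

If that is already being done, suspect nonspecific binding to the protein surface or a His tag. Remove any tag and residual imidazole, and include about 150 mM salt. The third possibility is weak or slow binding, made worse by hemin aggregation, which is invisible to the eye and to SDS-PAGE.

To distinguish these, compare the shapes of early and late difference spectra. A broad late increase around 365 to 385 nm indicates free hemin. A sharp early peak that later shifts or broadens suggests secondary sites, while an unchanged peak that keeps growing suggests weak binding or more protein than assumed.

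Repeat with about 5 µM protein and fresh hemin in steps of 0.1 to 0.2 equivalents up to three, waiting for each reading to stabilize. Correct for dilution and fit a quadratic binding equation with a linear nonspecific term. If no curvature emerges, do not report a dissociation constant. Try tryptophan fluorescence quenching with inner-filter correction, or confirm binding by gel filtration.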